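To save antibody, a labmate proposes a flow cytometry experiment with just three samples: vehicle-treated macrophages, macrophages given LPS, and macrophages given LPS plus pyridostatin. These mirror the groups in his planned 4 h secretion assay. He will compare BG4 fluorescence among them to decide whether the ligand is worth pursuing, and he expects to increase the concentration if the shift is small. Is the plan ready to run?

It lacks the sample that best answers his question, which is pyridostatin without LPS.

LPS is known to cancel the ligand's effect on BG4 in an immortalized mouse macrophage line. There, 4 h of pyridostatin increases fluorescence, but adding LPS at the outset leaves it at baseline, even though release of many cytokines is almost shut off. Whether his macrophages do likewise needs testing. With his three tubes, he could not distinguish that behavior from a failed compound.

I would rewrite the procedure this way.

First, choose the concentration from a viability test that includes LPS. Escalating to chase a shift is risky. That mouse line withstands 100 µM ligand alone for 4 h, but with 200 ng/ml LPS, toxicity appears above 25 µM. This makes 25 µM a sensible starting point.

Second, treat four samples for 4 h with matched solvent: vehicle, ligand, LPS, and ligand plus LPS. Keep the concentrations identical to those in the secretion assay.

Third, fix, permeabilize and stain them in parallel. Gate single cells consistently and record median BG4 fluorescence, repeating the whole experiment on three independent occasions.

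Fourth, ask whether ligand alone exceeds vehicle. This is the test of activity, and a failure here sends him back to the stock, dose and staining protocol.

Fifth, choose what to report. When the combination also exceeds LPS alone, he can present that comparison as it stands. When only unstimulated cells shift, he should present their response together with the unchanged co-treatment. His stabilization claim then covers unstimulated cells only, and these data cannot assign any cytokine decrease to G-quadruplexes.

Sixth, if he later needs elevated BG4 in LPS-exposed cells, he should give 25 µM ligand for 4 h ahead of 4 h of 200 ng/ml LPS, with a vehicle-pretreated control. Survival and cytokine suppression would need fresh measurement on that schedule.

For now, he should spend the antibody on a fourth tube and judge the ligand by it.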